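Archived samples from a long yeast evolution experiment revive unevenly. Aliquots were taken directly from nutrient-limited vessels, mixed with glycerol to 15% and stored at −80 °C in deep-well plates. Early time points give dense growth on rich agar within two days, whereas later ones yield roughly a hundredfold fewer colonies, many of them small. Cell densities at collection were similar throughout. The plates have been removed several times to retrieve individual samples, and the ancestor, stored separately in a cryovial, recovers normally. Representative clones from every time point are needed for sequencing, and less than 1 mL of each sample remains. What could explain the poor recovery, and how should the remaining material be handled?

Most likely, the later populations evolved lower freeze tolerance, and repeated warming of the plates compounded the damage. Nutrient limitation often selects for weaker stress responses and reduced trehalose storage. The ancestor cannot separate these effects because it was stored differently. Small colonies could be injured cells, respiration-deficient petites, or adapted types that grow poorly on rich agar.

Stop thawing the plates. Keep them on dry ice and scrape a little from each well with a fresh sterile tool. Test one early and one late sample first: thaw the scrapings quickly in YPD at 30 °C, allow one to two hours for recovery, and plate on both YPD and agar resembling the evolution medium. Avoid overnight outgrowth, which changes lineage frequencies, and incubate for five to seven days. If the evolution medium gives better counts, use it throughout.

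Restreak some small colonies on YPD and glycerol agar. Injured cells regain normal size, petites fail on glycerol, and heritable slow growers stay small but usually grow on both.

Even at a hundredth of normal recovery, you should have plenty of clones, but the survivors may be unrepresentative. Pick perhaps 10 to 20 per time point at random, including small colonies in proportion, and record their sizes. Also extract DNA directly from about 100 to 200 µL of each frozen sample and sequence it to around 100-fold coverage. Dead cells still contribute DNA, so this reveals lineages your clones miss and provides a fallback if revival fails. You can then screen extra colonies by PCR for missing variants.

If a plate must be thawed, do it once and split every well into single-use cryovials. Bank recovered clones in duplicate, in separate freezers.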